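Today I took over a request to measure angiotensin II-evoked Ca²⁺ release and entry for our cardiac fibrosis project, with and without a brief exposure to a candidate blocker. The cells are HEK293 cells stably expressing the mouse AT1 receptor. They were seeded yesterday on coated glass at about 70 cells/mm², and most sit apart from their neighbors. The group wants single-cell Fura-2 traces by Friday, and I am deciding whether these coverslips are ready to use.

That spacing would concern me with primary adult mouse cardiac fibroblasts. After about five days spread thinly on glass, they take on myofibroblast features, release less Ca²⁺, and can lose detectable entry. For them, I would seed a small drop to keep local density above roughly 300 cells/mm².

These are HEK293 cells, however. They are an established line that does not undergo that fibroblast conversion, so the target gives me no reason to replate. Having them well separated simply makes them easier to outline.

I will use the coverslips as they are. After loading Fura-2, I will record a baseline, apply 100 nM angiotensin II in Ca²⁺-free solution, let the transient subside, and restore 2 mM Ca²⁺. A vehicle coverslip goes first to confirm that the assay works, and then I will alternate vehicle and blocker. I will subtract background, draw one region per cell, and measure the release peak and the add-back rise separately. Repeating this on independent platings will give the group the comparison it needs.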